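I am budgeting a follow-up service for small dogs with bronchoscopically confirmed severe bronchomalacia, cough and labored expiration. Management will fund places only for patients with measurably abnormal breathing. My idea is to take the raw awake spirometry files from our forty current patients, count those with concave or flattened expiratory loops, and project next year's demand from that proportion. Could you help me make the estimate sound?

That count will badly underestimate demand. These dogs exhale quickly and finish with a prolonged dribble of air that scarcely shows against volume, leaving the loop neither concave nor flat.

Reanalyze each file against time. Find the proportion of expiration left after flow declines below 25% of peak, and the area under the falling volume-time curve as a percentage of tidal volume times expiratory time. Both clearly distinguish such patients from healthy dogs. Base your budget on the number with a proportion above 0.14 or an area of 31% or less, describing those thresholds as provisional.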